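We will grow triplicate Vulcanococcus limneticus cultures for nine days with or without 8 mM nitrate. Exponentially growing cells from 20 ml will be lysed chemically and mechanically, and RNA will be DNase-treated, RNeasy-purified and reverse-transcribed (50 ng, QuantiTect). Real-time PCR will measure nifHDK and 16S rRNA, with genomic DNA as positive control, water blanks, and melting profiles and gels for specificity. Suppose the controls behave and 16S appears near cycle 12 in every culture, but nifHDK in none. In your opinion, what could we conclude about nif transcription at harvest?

A blank result makes me ask first whether preparation could remove nif messages while sparing 16S. RNeasy loses mainly RNAs below about 200 nucleotides, far shorter than these. QuantiTect's standard mix includes random primers, so it needs no poly(A) tail. Serious inhibition by lysis reagents, or cDNA destruction by residual DNase, fits poorly with 16S at cycle 12, and genomic DNA shows that the nif primers work.

Harvesting is less well controlled, because mRNA turns over in minutes while rRNA persists. However, cycle 12 leaves roughly 23 cycles of detection range, or several millionfold. A transcript at one ten-thousandth of the 16S level would appear around cycle 25, and even a tenfold handling loss would only move it to 28 or 29. Ordinary handling is unlikely to erase an induced operon in every culture.

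You could therefore conclude that nifHDK was not appreciably transcribed at harvest, with or without nitrate, and report it as below detection. That applies to the sampled time and conditions. It leaves open expression at night, under low oxygen or after more complete nitrogen depletion, so state when in the light cycle you harvested.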